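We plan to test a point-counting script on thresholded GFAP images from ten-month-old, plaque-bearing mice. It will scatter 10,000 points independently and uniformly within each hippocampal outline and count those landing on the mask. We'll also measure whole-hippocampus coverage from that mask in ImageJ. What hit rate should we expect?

Coverage folds crowded and sparse areas together, so local gains can be diluted or cancelled. A signalling surge just before cell division is similarly lost in an extract of cells at all stages.

With plaques, GFAP can accumulate in clusters and dwindle elsewhere, putting coverage below wildtype. Evidence across labs is mixed, so if you were assessing astrogliosis, you would check both total and size-filtered, clustered coverage by subregion.

That redistribution may well occur in your mice, but it matters only when the question concerns a part. A uniformly placed point hits with probability equal to the total positive fraction, however it is arranged. Expect the hit rate to match whole-hippocampus coverage, usually within one percentage point, and run the test as planned.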